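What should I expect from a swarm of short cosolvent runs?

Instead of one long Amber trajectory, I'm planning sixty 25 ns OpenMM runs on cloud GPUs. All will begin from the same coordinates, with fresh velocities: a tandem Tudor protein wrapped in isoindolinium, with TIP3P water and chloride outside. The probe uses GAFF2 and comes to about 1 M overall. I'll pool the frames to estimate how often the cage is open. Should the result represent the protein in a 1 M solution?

Expect unevenly mixed boxes, so don't label the pooled result as the open fraction at 1 M. With that model and concentration, isoindolinium fails to mix evenly from a layer around a protein, even though every probe is positive. Changing the engine leaves the interactions the same, and fresh velocities leave the starting layer the same. Pooling sixty runs will preserve a bias that they all share.

The rings probably π-stack strongly enough to outweigh their repulsion. It is also possible that the layer simply breaks up slowly. Sort this out before renting the GPUs:

1. Run about 20 ns of unmodified probe, chloride and water in a small protein-free box, with random initial positions at your working concentration.

2. Plot the ring-centre radial distribution function, cluster size against time and the angles between nearby rings. Enduring parallel arrangements favour stacking, while enduring disordered groups suggest less specific association.

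3. If nothing persists, try the original probe with a dispersed start around the protein.

4. If either type persists, the first thing to try is a repulsive Lennard-Jones dummy at the aromatic ring centre, with Rmin = 12 Å and ε = 0.0001 kcal/mol. Amber files take Rmin/2, or 6 Å. If you define it directly in OpenMM, convert to σ = Rmin/2^(1/6), about 1.069 nm, and ε = 0.0004184 kJ/mol. Leave it uncharged and allow only dummy–dummy interactions.

5. Repeat the small run, changing nothing else. Isoindolinium with this dummy distributes evenly. The dummy is the likely reason, and this comparison tests it directly.

6. Put the protein back and verify bulk mixing and cage entry. The modified probe still opens Tudor cages, but check whether your site needs several probes at once, which the repulsion could hinder.

Then seed the swarm from independently dispersed, equilibrated boxes, and pool the frames collected after the bulk has become even.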